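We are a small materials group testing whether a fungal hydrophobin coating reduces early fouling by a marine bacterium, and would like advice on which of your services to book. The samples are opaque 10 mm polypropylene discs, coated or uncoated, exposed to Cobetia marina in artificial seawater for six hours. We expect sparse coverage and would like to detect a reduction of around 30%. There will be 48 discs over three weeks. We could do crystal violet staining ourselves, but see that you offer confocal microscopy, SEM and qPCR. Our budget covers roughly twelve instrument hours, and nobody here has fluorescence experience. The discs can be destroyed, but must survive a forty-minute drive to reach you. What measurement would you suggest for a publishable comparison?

I'd book confocal microscopy and measure percentage surface coverage. Crystal violet is insensitive to sparse cells and may stain the hydrophobin, SEM takes more preparation, and qPCR depends on equal recovery from both surfaces.

Rinse the discs gently in sterile artificial seawater, fix in 4% formaldehyde in seawater for 30 minutes, and transport them cool, submerged in PBS. We can help with SYBR Green staining and imaging.

Spend one hour on a pilot, including sterile coated and uncoated discs to check background. That leaves about ten minutes per disc for eight preselected fields, with time for setup.

Run six independent cultures, each with four discs per surface, and analyse them blind, treating cultures as the replicates. Pilot variability will help indicate whether a 30% reduction is detectable.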